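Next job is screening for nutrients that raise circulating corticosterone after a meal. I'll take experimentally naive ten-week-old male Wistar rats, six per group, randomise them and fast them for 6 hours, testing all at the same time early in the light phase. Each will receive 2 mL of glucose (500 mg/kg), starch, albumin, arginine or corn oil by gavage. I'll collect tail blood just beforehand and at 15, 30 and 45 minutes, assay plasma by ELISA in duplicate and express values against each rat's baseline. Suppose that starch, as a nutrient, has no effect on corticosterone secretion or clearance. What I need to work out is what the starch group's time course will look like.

If starch does nothing, the first guess is a flat line at 100% of baseline. But these rats will also be restrained, tail-bled and gavaged for the first time, then bled three more times. Is that enough to matter? Handling and gastric distension could disturb plasma dopamine and other catecholamines, but my readout is corticosterone, and the same stress drives it directly through ACTH.

Corticosterone starts rising within about three to five minutes of disturbance and typically peaks at 15 to 30 minutes, exactly my sampling window. Early in the light phase it is near its daily low, even allowing for the short fast, so a quickly taken baseline will be small and the relative rise large. Dividing by baseline cannot remove a response that begins afterwards. All five groups share the procedure, so differences between them may be informative, but each could look like a hit against its own baseline.

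I need a 2 mL water group with identical bleeds, and should judge each nutrient against it. A week or so of handling and sham gavage, ideally with catheter sampling, would reduce the background.

As planned, the starch curve will rise clearly by 15 minutes, peak at roughly two to several times baseline around 15 to 30 minutes, and probably remain elevated at 45 minutes. That whole rise will come from the procedure.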